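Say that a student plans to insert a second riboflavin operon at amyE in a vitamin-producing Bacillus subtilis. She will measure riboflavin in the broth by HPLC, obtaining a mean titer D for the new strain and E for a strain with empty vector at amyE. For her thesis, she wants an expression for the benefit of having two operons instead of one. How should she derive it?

Most people would begin with D − E. But consider what generates each number. E comes from one operon at its native locus, while D comes from that operon plus one in a different context. Their difference contains two changes.

Introduce R, the titer with a single operon at amyE and none at the native locus. Adding and subtracting it gives

D − E = (R − E) + (D − R).

The first term holds copy number at one and measures the gain from the relocated construct. The second holds the insertion constant and measures the gain from keeping the native operon.

Calling all of D − E dosage therefore assumes R = E. In Streptomyces, that equality holds in some labs' hands and fails in others, which is reason to measure R in her Bacillus.

She should delete everything the construct carries from the native locus, supplying riboflavin while the mutant lacks the operon, and integrate the parent's own sequence. After verifying copy number and site, she should assay several independent clones per genotype in one medium and report both terms.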